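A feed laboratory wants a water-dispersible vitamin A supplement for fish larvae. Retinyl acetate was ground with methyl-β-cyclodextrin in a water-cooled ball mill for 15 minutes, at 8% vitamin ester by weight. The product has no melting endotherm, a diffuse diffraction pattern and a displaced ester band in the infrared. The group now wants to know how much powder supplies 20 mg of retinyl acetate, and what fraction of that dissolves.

The answer follows from tracing the vitamin through the mill. It enters at a nominal loading L₀ of 0.08, which suggests weighing 250 mg. However, each ball impact produces local heat and shear that jacket cooling cannot eliminate. Retinyl acetate is low-melting and fragile, so only some fraction R may survive. A powder mass m therefore supplies m × L₀ × R.

None of the existing data gives R. Degraded vitamin, like complexed vitamin, loses its melting peak and diffraction lines and can show altered infrared bands. Lipoic acid can lose over a third of its content this way while looking well complexed. That evidence is narrow, so R must be measured for this batch.

1. Extract several portions of fresh powder, protected from light, and assay intact retinyl acetate by HPLC. Run an unmilled blend alongside to check extraction.
2. Calculate L = intact vitamin mass / powder mass, and R = L / L₀, allowing for moisture changes.
3. If R is low, extract for longer and assay rinses of the jar and balls. Degradation becomes the likely explanation when neither accounts for the shortfall.
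4. Weigh m = 20 mg / L. If R were 0.75, this would be about 333 mg, and a fully dissolved 250 mg portion would appear only 75% dissolved.
5. After the dissolution test, confirm that dissolved and undissolved vitamin add up to the assayed dose.

Increasing m also gives the larvae more cyclodextrin and any breakdown products, so a substantial loss calls for another process. Compare freeze-dried and spray-dried preparations by recovery. If milling is essential, lower the energy and sample over time to see whether crystallinity disappears before content falls. If R proves close to one, the original 250 mg stands.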